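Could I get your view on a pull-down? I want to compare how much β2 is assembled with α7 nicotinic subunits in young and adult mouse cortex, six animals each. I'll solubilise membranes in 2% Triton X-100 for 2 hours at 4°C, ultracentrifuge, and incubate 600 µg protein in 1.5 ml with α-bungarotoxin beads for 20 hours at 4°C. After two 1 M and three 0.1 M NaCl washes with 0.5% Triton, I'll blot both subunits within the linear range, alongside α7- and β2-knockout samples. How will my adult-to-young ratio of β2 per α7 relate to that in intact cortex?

The β2 of interest starts in pentamers with α7, amid a much larger pool assembled with α4. Extraction leaves some receptors in the pellet, and the beads miss unassembled subunits and receptors lacking a usable toxin site. Heteromers may be captured less efficiently than homomers, but a constant bias cancels between ages. Distortion would require a substantial age-dependent change in solubility or stoichiometry, which nothing here suggests.

During the 20-hour incubation, β2 could in principle join α7 artificially. Exchange, however, requires breaking extensive subunit interfaces and rebuilding a pentamer, which is very unlikely in cold Triton. Whole receptors could stick together, but they are scarce in an extract of only 0.4 mg/ml total protein, with excess detergent and aggregates already spun out. Salt and detergent washes further remove loose partners. The α7 knockout reveals β2 sticking to the beads, while co-processing mixed α7- and β2-knockout membranes would test association after lysis, if direct evidence is wanted.

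At the blot, different antibody sensitivities prevent an absolute stoichiometry but cancel in the age comparison.

The adult-to-young ratio should therefore approximate that in intact cortex, for assembled, toxin-binding receptors. It covers surface and intracellular receptors together, and a change can reflect either more heteromers or fewer α7 homomers.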